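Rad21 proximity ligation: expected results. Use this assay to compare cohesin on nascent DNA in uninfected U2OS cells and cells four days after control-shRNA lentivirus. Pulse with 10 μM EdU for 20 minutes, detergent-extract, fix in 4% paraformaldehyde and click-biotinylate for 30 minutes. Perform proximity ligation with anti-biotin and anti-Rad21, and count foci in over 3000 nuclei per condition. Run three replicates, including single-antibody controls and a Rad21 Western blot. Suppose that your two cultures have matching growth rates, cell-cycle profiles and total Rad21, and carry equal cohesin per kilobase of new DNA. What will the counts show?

If this comparison misled you despite clean controls, I would look first at the EdU. A focus needs both Rad21 and a nearby biotin, and neither single-antibody controls nor a Western blot tells you how much label went into DNA. If infected cells incorporated less, you could see fewer foci with unchanged cohesin loading.

For that to happen, infection would have to reduce DNA synthesis or EdU uptake and phosphorylation appreciably. Matching growth rates and cell-cycle profiles imply similar S-phase lengths and therefore similar synthesis per pulse. A selective change in nucleoside salvage remains possible, but there is little reason to expect one four days after a non-replicating control vector in normally growing cells. A 10 μM pulse also labels DNA densely, so a small change in substitution should have little effect on whether Rad21 finds a nearby biotin. Parallel biotin staining could document this, but I would not expect it to reveal a difference.

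You should see essentially the same foci counts in both cultures, within replicate variation. Each should contain a similar fraction of focus-rich S-phase nuclei, with the remaining nuclei near the single-antibody background, correctly reflecting equal cohesin on nascent DNA.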